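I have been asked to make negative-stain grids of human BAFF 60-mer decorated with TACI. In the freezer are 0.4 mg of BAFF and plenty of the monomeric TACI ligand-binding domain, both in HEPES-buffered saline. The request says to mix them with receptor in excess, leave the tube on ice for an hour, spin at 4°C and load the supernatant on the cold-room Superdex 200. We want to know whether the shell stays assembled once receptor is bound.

Before I start, is there any reason to expect my complex to end up somewhere other than the supernatant? That does happen when BAFF 60-mer meets a bivalent Fc fusion such as atacicept. Nearly all of that complex can precipitate on ice, and the remedy is to keep the pellet, redissolve it at room temperature and run the column at room temperature too.

My receptor, though, is a single domain with no Fc. Each molecule occupies one site and has no second arm with which to reach a neighboring particle. I don't have the pairing of a multivalent ligand with a bivalent partner that would raise the concern, so the cold routine is the sensible choice.

I will add the domain in molar excess over BAFF subunits, incubate on ice, spin cold and inject the supernatant as requested. Then I will check the early peak for both proteins on a gel suited to small polypeptides. Grids of that peak and of BAFF alone will show whether the shells have held together.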